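"No binders in this library" is the tempting verdict when three rounds of selecting protein-bearing phages on a sugar turn up nothing. Yet each round may enrich binders only modestly, possibly because they grip weakly, and rare ones can take six or more rounds to surface. A customary stopping point turns unfinished progress into apparent absence.

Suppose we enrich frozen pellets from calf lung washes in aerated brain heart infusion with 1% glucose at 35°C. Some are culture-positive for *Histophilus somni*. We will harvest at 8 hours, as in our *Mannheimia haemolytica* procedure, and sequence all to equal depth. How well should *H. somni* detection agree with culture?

Again, a schedule built for an easy target may end before a harder one becomes visible.

| Role | Phage selection | Lung washes |
|---|---|---|
| Deadline | Three rounds | Eight hours |
| Latecomer | Rare binder | Possibly *H. somni* |
| False verdict | No binders | Absent, or unable to grow |

Suspect missed positives. Unlike selection rounds, though, the hours needed can't be calculated from a steady gain, because growth lags and saturates.

From dry-frozen nasopharyngeal swabs, *H. somni* can be enriched in this broth without the CO₂ and supplements that textbooks prescribe. Sparse evidence puts its peak near 14 hours, behind *M. haemolytica* (8) and total 16S (10). Washes may differ. Follow known positives and negatives separately by species-specific qPCR at 0, 8, 10, 12, 14 and 16 hours, continuing if the signal is still climbing, and harvest where the positives peak.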